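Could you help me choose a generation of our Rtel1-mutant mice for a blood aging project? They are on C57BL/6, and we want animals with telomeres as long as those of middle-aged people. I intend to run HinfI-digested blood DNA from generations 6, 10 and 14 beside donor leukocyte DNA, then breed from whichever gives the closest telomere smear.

What catches my eye is that you're matching HinfI smears across species. In blood from these mutants, mean fragment length can exceed the sequenced median repeat length by about 10 kb. Matching smears can conceal much shorter mouse repeats, although that is known only for one fibroblast pair, and your donors' gap needs measuring. Use the gel to follow large declines over generations. Then sequence candidates and donors with long-read NanoTelSeq, allowing 1–10 µg of high-molecular-weight DNA per multiplexed sample. Breed from the generation whose median repeat length best matches the donors'.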